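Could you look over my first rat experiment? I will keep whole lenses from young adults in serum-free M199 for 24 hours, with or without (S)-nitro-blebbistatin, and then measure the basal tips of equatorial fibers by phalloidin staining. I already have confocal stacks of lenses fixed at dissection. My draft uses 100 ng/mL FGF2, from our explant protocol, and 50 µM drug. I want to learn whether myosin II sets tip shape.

Lower both doses. Intact mouse lenses stay near normal for a day with about 1 ng/mL FGF2. Even 5–25 ng/mL further suppresses basal protrusions and tightens tip packing, so your differentiation dose could hide the drug's effect. Start nitro-blebbistatin at 40 µM, since 50 µM makes mouse fibers look abnormal.

Neither dose is established for rats, so run a pilot. Culture lenses in 0, 0.5, 1 and 5 ng/mL FGF2, and keep whichever best reproduces the tip packing and protrusions in your existing stacks. Then find the drug's toxic concentration in that medium and stay below it.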